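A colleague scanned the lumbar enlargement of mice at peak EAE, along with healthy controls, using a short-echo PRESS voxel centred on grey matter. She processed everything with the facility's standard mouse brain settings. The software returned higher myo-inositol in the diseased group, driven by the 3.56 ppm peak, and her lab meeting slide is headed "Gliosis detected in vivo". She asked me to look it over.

Make sure glycine is in the basis set, and refit with it and myo-inositol together. In this tissue glycine seems to be the larger part of the 3.56 ppm peak, so brain settings that omit it can report extra glycine as extra myo-inositol. Afterwards, myo-inositol may seldom meet a Cramér-Rao limit of about 15%, which would leave its change unknown. Until then, the slide should say that the increase probably reflects glycine. Gliosis does occur in EAE, but she needs separate evidence, such as stained sections, to keep her heading.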